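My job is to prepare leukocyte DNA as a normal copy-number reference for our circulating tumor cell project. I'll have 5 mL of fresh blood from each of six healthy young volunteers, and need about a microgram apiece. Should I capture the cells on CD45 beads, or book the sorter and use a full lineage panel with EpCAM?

With beads, I'd be accepting one antigen as proof of identity, and any other population bearing it would come along under the wrong name. That matters in carcinoma patients. Some of their circulating tumor cells carry CD45, possibly from leukocyte vesicles, so they end up among the white cells and vanish from the tumor count. A lineage panel, with doubtful events verified, helps retrieve them.

But the mix-up needs tumor cells in the tube, and this blood comes from healthy people. There is no carcinoma population for the larger panel to separate, so sorting would cost time without improving the reference. I'll use CD45 beads, wash the captured cells and extract their DNA as usual.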